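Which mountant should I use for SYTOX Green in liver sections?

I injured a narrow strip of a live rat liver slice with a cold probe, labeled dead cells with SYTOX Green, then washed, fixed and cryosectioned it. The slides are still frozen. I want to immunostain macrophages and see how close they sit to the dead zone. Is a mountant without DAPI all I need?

No. Record the SYTOX before adding any mountant or buffer. It can stay localized through fixation and cutting, then spread to all nuclei on wetting, exaggerating your dead zone. Leaving out DAPI won't prevent that.

Thaw the slides sealed with desiccant, air-dry them away from light, and image the dye and tissue outline without a coverslip. Then stain the macrophages and align that image to the dry one using vessels and edges. Take the injury boundary from the dry image.

This rests on qualitative observations in tumor slices, so compare a spare liver section before and after wetting.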